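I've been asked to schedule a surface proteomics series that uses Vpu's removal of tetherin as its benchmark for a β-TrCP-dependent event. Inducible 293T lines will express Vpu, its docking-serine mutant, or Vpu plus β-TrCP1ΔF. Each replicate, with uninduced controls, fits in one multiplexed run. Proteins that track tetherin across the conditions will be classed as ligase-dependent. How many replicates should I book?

Run-to-run drift would be the usual worry, but every comparison sits within a single run.

I'm less comfortable that the classification rests on two interventions at one binding surface. Whether a surface is ruined or masked, everything that uses it can lose access. Replication will make the agreement more precise without identifying the partner responsible.

In this series, the mutant ruins Vpu's motif and ΔF masks it. Any protein moved by another motif partner would track tetherin and land on my list, making it too long. Even the benchmark is uncertain, since labs get conflicting answers on whether Vpu needs β-TrCP against tetherin.

These conditions can only classify proteins as motif-dependent, so the booking should wait for a check in our line. I'll schedule a knockout of both β-TrCP paralogs and a β-TrCP2 add-back first. An siRNA shortcut could leave me undecided, because surviving activity wouldn't prove independence. In parental, knockout and restored cells, I'll compare wild-type and mutant Vpu by flow cytometry, dividing by each line's uninduced signal, as depletion alone can double a surface baseline.

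Tetherin qualifies as the benchmark if wild type's advantage disappears with knockout and returns with add-back. Then I'll pilot the proteomics in those same three backgrounds and set the replicate number from its variance.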